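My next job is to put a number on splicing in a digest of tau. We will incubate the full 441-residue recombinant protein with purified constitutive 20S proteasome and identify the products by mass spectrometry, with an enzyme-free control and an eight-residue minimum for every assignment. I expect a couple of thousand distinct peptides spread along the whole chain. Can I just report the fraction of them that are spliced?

A quick overall fraction would overstate protein splicing if it came from short synthetic peptides. Many of their products keep a substrate end, and about half of those score as spliced, compared with an eighth of the rest. But my substrate is an entire protein, with products all along it. The few that include either end cannot shift the total appreciably, and there is no chemical synthesis to introduce deletion chains. I will subtract the control, divide unique spliced sequences by all unique sequences, and report that single fraction.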